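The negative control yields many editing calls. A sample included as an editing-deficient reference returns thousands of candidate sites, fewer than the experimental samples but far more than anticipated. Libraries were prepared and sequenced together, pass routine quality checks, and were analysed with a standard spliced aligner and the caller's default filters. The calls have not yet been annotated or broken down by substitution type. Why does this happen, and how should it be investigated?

Most are probably false positives, since default filters let through SNPs, misalignments and read-end errors by the thousand. First tabulate all twelve substitution types in each sample, then annotate against dbSNP, repeats and known editing sites. Assuming A-to-I editing, real signal is A-to-G, plus T-to-C if strand is unresolved.

- Genomic variants give mixed transitions near 50% or 100% frequency. Remove known SNPs, ideally using matched DNA.
- Technical artefacts cluster at read ends, splice junctions, homopolymers and paralogues. Require unique mapping, base quality of at least 25, ten reads of coverage and three supporting reads. Ignore the outer six bases of reads and intronic calls within four bases of junctions.
- Residual editing gives an A-to-G excess at known sites and in Alu or similar repeats. Check what the control lacks, because knockdowns are partial and ADAR1 knockouts retain ADAR2, which can sustain substantial repeat editing, mainly in introns. Some cells and libraries show little of this, so check ADARB1 (ADAR2) expression and where the calls lie. Subtracting such a control discards real sites, so judge false calls against an ADAR1/ADAR2 double knockout, or leave unexplained ones unresolved.
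- Cross-contamination or index hopping gives a faint copy of the experimental profile. Look for wild-type reads at the disrupted locus or sample-specific SNPs, and remake the library with unique dual indexes if you find them.

After filtering everything identically, the experimental samples should be strongly dominated by A-to-G, with little excess in a true null. Compare editing levels at jointly covered sites, since call counts depend on depth. If doubt remains, amplicon-sequence ten sites from the control's DNA and cDNA.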